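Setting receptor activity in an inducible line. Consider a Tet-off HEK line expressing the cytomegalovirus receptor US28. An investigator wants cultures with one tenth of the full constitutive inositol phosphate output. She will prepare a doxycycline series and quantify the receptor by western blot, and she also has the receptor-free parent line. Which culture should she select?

She should select by measured signaling, because US28 activity falls far less than its protein. Roughly half the raw signal remains after over 90% of the protein is gone, although that guide rests on one clone. A band at one tenth therefore leaves too much activity.

She should assay inositol phosphates in fully expressing, repressed and parent cells under matched treatment, then plot (repressed − parent) / (full − parent) against protein. The culture to use is the one reading 0.1. For zero activity, she should use receptor-null cells.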